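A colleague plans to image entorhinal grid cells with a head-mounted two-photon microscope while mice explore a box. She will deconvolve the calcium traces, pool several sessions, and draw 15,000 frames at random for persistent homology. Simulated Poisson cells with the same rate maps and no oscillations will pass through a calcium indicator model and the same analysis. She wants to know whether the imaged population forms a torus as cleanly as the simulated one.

Imaging produces one population vector per frame, each a slow, indirect reflection of spiking, and pooled sessions yield too many to analyse whole. Some frames must go, and the choice may affect her answer.

In spike recordings from foraging rats, random time points give a drastically weaker torus than the most active vectors, which possibly coincide with more regular firing at oscillation peaks. Non-oscillating Poisson cells instead look better with random points. Whether this carries over to her mice and slower signal needs checking.

She should process one imaged dataset and its simulation identically, using the 15,000 most active frames and a few random sets of that size, and score H1 and H2 separately against an ideal torus. She should also simulate shared oscillations at unchanged mean rate, since such spiking models respond to selection like rat recordings.

If ranking or verdict changes beyond the spread across sets, I suggest trying both rules throughout, with about 20 draws and runs, and reporting both. If neither changes, she can keep her random frames and note the check.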